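Can a real binding site fail the standard test for being real? Pharmacologists tag sites with a light-activated drug analogue, accepting those where excess drug blocks the tagging. With weak, greasy drugs, genuine sites can fail, possibly because the analogue binds more tightly. A compulsory test erases whichever true cases are poorly equipped to pass it.

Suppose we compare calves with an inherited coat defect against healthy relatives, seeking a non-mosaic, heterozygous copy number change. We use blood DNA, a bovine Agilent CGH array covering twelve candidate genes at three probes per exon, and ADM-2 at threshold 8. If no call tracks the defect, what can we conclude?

Again one test decides everything, and its likely victim, our unblocked site, is a single-exon change. Here the reason is arithmetic: scores reward length. In human samples, short true variants often barely pass 6, while long, shallow artifacts can pass 8, so tightening can sacrifice half the true calls for little benefit. Cattle probably behave similarly, and we might wrongly dismiss the responsible gene.

Before excluding anything, rerun at 6, down to two probes. Keep calls where a third of the probes, or two in a three-probe call, reach log2 ratios of +0.5 or −0.8. Check that known small bovine variants survive, examine all twelve genes by eye, and take candidates to qPCR.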